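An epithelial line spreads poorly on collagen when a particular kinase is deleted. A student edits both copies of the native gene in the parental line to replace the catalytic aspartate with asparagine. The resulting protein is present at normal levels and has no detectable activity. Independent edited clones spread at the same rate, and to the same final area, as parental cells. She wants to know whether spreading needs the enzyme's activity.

**1. What would a hasty verdict of "inconclusive, only one mutant" get wrong?**

It would apply a warning about lost function to a protein that still does the job. When an inactive mutant fails, the cause could be missing catalysis or an altered conformation. PKCα D463N, for example, is primed but binds ATP far more weakly than the equally inactive D463H and behaves less like wild type. Failure therefore calls for several substitutions with measured ATP affinities. Evidence for such differences is mixed across labs, so check your own kinase when a mutant fails.

**2. Which observation decides this case?**

The edited clones spread normally, so whatever spreading needs from the protein has survived. They also match the parental cells at native expression without exceeding them, which gives no sign of a gain-of-function bypass.

**3. What should she report?**

She should draw the usual conclusion that spreading on collagen needs the protein but can proceed without its catalytic activity. That claim requires no second substitution or nucleotide titration.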